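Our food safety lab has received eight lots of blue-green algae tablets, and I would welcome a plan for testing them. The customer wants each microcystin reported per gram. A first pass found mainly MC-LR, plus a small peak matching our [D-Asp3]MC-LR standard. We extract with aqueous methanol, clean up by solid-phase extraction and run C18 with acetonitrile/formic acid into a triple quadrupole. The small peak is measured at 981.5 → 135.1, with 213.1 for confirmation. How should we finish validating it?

Your signal arises when any molecule of the selected mass breaks into the selected fragment, and several demethylated forms of MC-LR do both. Those called dmAdda variants lack a methyl on the Adda backbone. They can accompany MC-LR into tablets, coelute with [D-Asp3]MC-LR and produce both of your ions. The result may then be high despite a correct retention time and ion ratio.

With equal response, the fractional excess is interferent divided by analyte. Variants at around one percent of MC-LR would add tens of percent to an analyte present at a few percent. Their usual abundance is poorly known, so test your own lots.

1. Make 981.5 → 539.3 the quantifier and 981.5 → 375.2 the qualifier. This matters most, because the pair locates the missing methyl. Add 599.4 as further confirmation, and optimize collision energies with your standard.
2. Record 553.3, 361.2 and 585.3 from the same precursor. Each differs by 14 Da from its target counterpart, and coincident peaks beneath the analyte indicate dmAdda variants.
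3. Verify separation from [Dha7]MC-LR, which shares your new quantifier. Without its standard, use MC-LR as an approximate retention marker. The target should emerge slightly earlier, and the O-demethylated isomer much earlier, but check this on your column.
4. Determine quantitation limits in tablet matrix using the selective ions. They are weaker, so lengthen dwell times or concentrate the extract if needed.
5. Calculate separate concentrations from 539.3, 375.2 and 135.1 in actual tablet extracts. The first two should agree, and an excess in the third points to extra isomers. Spiked blanks will not show this.
6. Convert the 539.3 result to content per gram using extract volume, dilution and sample mass. Label any value based only on 135.1 as summed isomers.

Treat the variant identities as tentative, since they rest on fragmentation without authentic standards.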